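Read hastily, an RNA gel can reveal a transcription start site that is never used. Starts are inferred from RNA length after withholding a nucleotide to halt the polymerase. If the halt leaks, RNA from a later start can reach the length predicted for an earlier one. Equal size conceals different histories.

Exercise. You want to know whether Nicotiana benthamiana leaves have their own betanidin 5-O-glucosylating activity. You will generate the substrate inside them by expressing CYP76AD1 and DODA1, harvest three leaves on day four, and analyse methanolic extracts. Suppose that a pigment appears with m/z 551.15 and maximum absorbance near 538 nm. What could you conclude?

Solution. This plan also infers where an enzyme acted from how big its product is. Mass corresponds to RNA length, and the glucose's position to the start site. Attachment at position 5 gives betanin and at position 6 gives gomphrenin I, with equal mass and nearly identical colour. Assuming betanin could therefore invent the very activity you sought.

You could conclude that the leaf adds a sugar, but not where. Indeed, the available evidence, though limited, makes gomphrenin I the expected main product, probably owing to a host enzyme that prefers position 6. Resolve standards of both pigments on a C18 column, and include leaves also given a known 5-O-glucosyltransferase, which should show betanin. Assign the position only after comparing your peak's retention time with both standards.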